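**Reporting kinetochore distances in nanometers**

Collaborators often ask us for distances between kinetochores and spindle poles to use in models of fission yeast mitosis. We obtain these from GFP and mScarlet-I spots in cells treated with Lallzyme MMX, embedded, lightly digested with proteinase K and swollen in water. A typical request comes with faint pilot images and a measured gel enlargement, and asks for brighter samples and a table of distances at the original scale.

1. Keep inhibitors out of the wall digestion. Lallzyme's protease apparently supplements minimal proteinase K (3 U/ml measured activity). Without it, cells can lag behind the gel, so dividing by gel enlargement underestimates distances.
2. Brighten spots by skipping detergent before wall removal and gelling with 0.05% fresh glutathione. Both spare the tags while permitting expansion.
3. Verify roughly fivefold growth in cell width and nuclear diameter in every batch, because evidence for this mechanism is thin.
4. Only then divide distances by the cellular expansion factor. Remake distorted samples, since no single factor corrects them.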